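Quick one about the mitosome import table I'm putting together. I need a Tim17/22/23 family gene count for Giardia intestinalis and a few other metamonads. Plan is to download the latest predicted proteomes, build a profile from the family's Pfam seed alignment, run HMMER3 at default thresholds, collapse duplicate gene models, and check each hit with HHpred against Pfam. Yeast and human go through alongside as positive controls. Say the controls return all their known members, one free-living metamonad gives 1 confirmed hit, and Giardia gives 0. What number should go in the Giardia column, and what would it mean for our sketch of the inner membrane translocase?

Let's start with a protein newly made in Giardia's cytosol and bound for the mitosome. It passes through Tom40, then has to cross a second membrane to reach the matrix, where iron-sulfur clusters are assembled. Giardia retains mitosomal Hsp70 and Pam16/Pam18-type motor components, so something is waiting to pull it through. That makes a channel necessary, and a Tim17 relative is the most economical candidate.

Now we follow that candidate through our pipeline. It is a short membrane protein from a very fast-evolving lineage, and it can keep its helices and glycine packing motifs while losing most recognisable sequence. HMMER compares it with a profile dominated by distant organisms. If it scores below threshold, it is discarded right there, and HHpred, our more sensitive tool, never sees it. We should also allow for a missing gene model, although that is less likely in this compact, nearly intron-free genome.

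How much would sensitivity have to slip? One missed protein changes the whole sketch, and that is quite likely here. Yeast and human closely resemble the sequences behind the profile, so their recovery says little about this problem. The free-living metamonad's hit shows that the family persists in the group and gives us a closer starting point.

So we should enter "not detected with the Pfam profile", and avoid a bare 0. The likeliest true count is one highly divergent member, though this search cannot establish it. We should add the confirmed metamonad sequence and other close homologues to the alignment, rebuild the profile and search iteratively, then put weak hits and small Giardia membrane proteins through HHpred and structure comparison. A six-frame genome search covers annotation gaps, and mitosomal localisation would support any candidate. Meanwhile, we draw a dashed, probable Tim17-like channel beside the motor, without claiming loss or replacement.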